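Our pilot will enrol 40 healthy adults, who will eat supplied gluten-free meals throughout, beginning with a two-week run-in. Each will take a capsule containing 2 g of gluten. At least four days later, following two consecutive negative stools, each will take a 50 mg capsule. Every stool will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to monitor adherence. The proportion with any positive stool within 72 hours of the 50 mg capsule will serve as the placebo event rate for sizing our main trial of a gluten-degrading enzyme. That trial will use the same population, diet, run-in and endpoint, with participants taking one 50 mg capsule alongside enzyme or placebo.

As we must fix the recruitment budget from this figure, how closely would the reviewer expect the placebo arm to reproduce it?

The pilot and the placebo arm share a population, diet, run-in and endpoint, but only the pilot participants will have recently swallowed 2 g of gluten. That is forty times the test dose, so just one per cent remaining in the bowel would be comparable to an extra 20 mg.

Whether this matters depends on where 50 mg sits relative to the assay threshold. If it makes nearly everyone positive, a residue can add little. However, such a small dose is likely to leave many people near the cutoff, where a modest addition changes the result. An endpoint counting any positive stool gives that addition several chances to act.

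Four days and two negative stools should remove most of the earlier dose, but they do not establish that it has gone. Colonic transit can take longer, excretion can be uneven, and a negative stool may still contain peptide just below the cutoff. Two individually undetectable contributions could thus make a positive. Homogenisation and duplicate testing deal well with patchy sampling and assay noise, while supplied meals, diaries and urine tests make dietary lapses a lesser concern. None of these can identify which capsule a peptide came from.

I would therefore expect the placebo rate to be somewhat lower than the pilot figure, on average. I am fairly sure of the direction of any bias, but unsure of its size, which could be small. Chance adds substantial uncertainty in either direction, since 20 positives among 40 people gives a 95% interval of roughly 35% to 65%. For an enzyme that halves the rate, a placebo rate of 35% instead of 50% raises recruitment from about 60 to about 100 per arm at 80% power.

I recommend giving the 50 mg capsule first, directly after the run-in, and the 2 g capsule once that collection is complete. The pilot would then reproduce the placebo arm's history, and the large dose could still serve as a positive control. Fix the budget using a rate towards the lower end of the resulting confidence interval.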